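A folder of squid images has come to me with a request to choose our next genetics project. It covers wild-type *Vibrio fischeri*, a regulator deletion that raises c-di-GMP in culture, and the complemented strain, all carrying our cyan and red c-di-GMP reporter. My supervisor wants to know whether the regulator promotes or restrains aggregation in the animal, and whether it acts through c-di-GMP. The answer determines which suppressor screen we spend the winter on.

Everything hangs on the direction of the deletion's effect, and these images could give me the wrong direction. The deletion should drive the reporter hardest. If that scatters its aggregates, I would conclude that the regulator promotes aggregation when it might restrain it. Complementation wouldn't protect me, since lowering c-di-GMP also lowers reporter expression. Nor would measuring in cyan, because the cells themselves would have changed behavior.

So my first job is to make all three strains with nothing but constitutive GFP as a label. I'll run them beside the reporter versions in different squid, matching inocula and imaging at roughly three hours. The GFP animals alone will provide sizes and counts, with aggregate-free animals recorded as zeros. They get most of the hatchlings, as even a hundred or so per strain can leave a size difference borderline.

Then I'll set each strain's two versions side by side and score area, number and compactness. The deletion comes first, since a well-behaved wild type tells me nothing about it. If its versions differ, I'll try constitutive mCherry to see which appearance holds up.

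Only strains that match earn a host c-di-GMP value. For those, I'll draw masks in cyan and compute (red − background)/(cyan − background). For any others, I'll write "not reliably measurable in squid" and supply readings from culture and from seawater under inoculation conditions, flagged as indirect.

I can ask about the pathway without the reporter. I'll express a heterologous phosphodiesterase in the GFP deletion strain, alongside an empty-vector control. A return toward wild-type aggregation would support action through c-di-GMP.

I shouldn't assume the reporter is guilty. The precedent is qualitative and narrow, and expression burden is an untested explanation. Scattered cells wouldn't prove high c-di-GMP either. If every strain matches, we can use one construct from then on. I'll choose the screen once I have the GFP and rescue results.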